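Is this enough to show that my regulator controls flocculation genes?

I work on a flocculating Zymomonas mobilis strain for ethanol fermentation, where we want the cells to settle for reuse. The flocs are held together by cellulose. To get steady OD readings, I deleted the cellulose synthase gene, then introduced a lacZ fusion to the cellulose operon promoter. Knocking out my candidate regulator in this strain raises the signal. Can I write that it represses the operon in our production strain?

Not yet, because you need to make the same comparison in cells that still produce cellulose. Removing a biosynthetic enzyme can alter how its own locus responds to a regulator. A clear response in the blocked strain may be close to nothing in the parent, and having the deletion in your control does not protect you from that.

Put the identical reporter into the production strain and its regulator knockout. These are your primary comparison. Run replicate cultures alongside your existing two strains, using the medium and agitation that give you flocs, since the effect may depend on growth conditions.

Flocs really can distort the assay, so harvest entire cultures, homogenize them and confirm that repeat aliquots match. Activity in Miller units is 1000 × (A420 − 1.75 × A550) / (t × V × OD600), with t in minutes and V the milliliters assayed. If you cannot break up the flocs, lyse thoroughly and express activity per total protein in the assayed lysate for every strain.

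Give the knockout's effect as a ratio and as a difference in units, separately with and without the synthase. Fit a two-way ANOVA to log activity and use the interaction term to compare the ratios. Then read the outcome this way:

- If the effects match, your nonflocculating strains are a fair substitute in those conditions.
- If the effect appears only without the synthase, remake the strains in case you picked up another mutation. If it holds, call it background dependent and do not extend it to production flocs.
- If little changes in the cellulose producers, use deletions and reporters to investigate other candidate matrix components. Needing cellulose to flocculate does not mean your regulator acts through cellulose transcription.

Support for this concern is limited, and feedback or stress from stalled synthesis is only a possible explanation. Your four strains will show whether it applies in Zymomonas.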